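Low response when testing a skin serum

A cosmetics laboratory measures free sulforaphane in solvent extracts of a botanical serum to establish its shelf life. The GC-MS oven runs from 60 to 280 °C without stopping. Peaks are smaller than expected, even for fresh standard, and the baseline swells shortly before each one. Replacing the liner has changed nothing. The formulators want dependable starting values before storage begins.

Likely cause: Sulforaphane is turning into 3-butenyl isothiocyanate (3-BITC) as it travels through the column. Product made at different points arrives at different times, creating the swell. A cooler injector cannot prevent this.

Diagnosis: Scan a pure standard and display m/z 113 from start to finish. A 3-BITC spectrum in the swell points to the column, even if nothing appears at the early retention time of 3-BITC itself.

Remedy: Interrupt the ramp at 150 °C and resume only after sulforaphane has cleared. Allow about 14 minutes initially for a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column carrying helium at 1.5 mL/min. Use a 20:1 split at 225 °C, and leave the transfer line between 250 and 290 °C, since neither causes appreciable damage.

Acceptance: With the swell gone, 3-BITC should make up less than 1% of the two compounds' combined area in the standard. Then recalibrate with an internal standard.

Limits: These conditions are not validated for cosmetics, so check recovery from spiked serum. Extracts much below 25 µg/mL need LC-MS/MS.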